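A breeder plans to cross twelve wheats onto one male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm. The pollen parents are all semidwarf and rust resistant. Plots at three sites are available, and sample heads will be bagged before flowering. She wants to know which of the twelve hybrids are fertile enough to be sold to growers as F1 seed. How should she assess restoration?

Pollen drifting between plots could flatter a poor hybrid, but the bags exclude it.

A subtler matter is that each parent is seen in only one combination. Failure in one cross can't be pinned on one gene, because so much else is inherited with it. Indeed, a wheat with a functional Rf(multi) restorer can give a nearly sterile F1 in this cytoplasm, for unknown reasons, and then restore normally after a backcross. Anyone cataloguing alleles could be misled.

That may well happen among these twelve. However, growers will sow the F1 itself, and a sterile hybrid is useless to them whatever its descendants might do.

She should therefore score the F1s directly, counting seeds per spikelet on the bagged heads at each site beside a fertile cultivar. Combinations with consistently good seed set advance to yield trials, and the nearly sterile ones are dropped.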